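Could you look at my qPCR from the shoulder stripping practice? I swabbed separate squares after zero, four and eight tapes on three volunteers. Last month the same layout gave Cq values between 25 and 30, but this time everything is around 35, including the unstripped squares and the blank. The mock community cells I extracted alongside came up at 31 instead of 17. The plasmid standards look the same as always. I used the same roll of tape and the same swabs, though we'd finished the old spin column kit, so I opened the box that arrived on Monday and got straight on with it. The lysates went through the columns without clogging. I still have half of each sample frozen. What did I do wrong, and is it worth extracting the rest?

My best bet is that the ethanol wasn't added to the new kit's wash buffer concentrates, so the DNA washed off the columns. The rest is worth extracting, but keep it frozen until you've confirmed the fix.

Normal standards clear the qPCR, while the mock's 14-cycle shift means roughly a 16,000-fold loss, enough to put your skin samples at background.

Check these in order:

1. Look at the wash bottles' tick boxes and liquid levels. If ethanol is missing, add the stated volume of 96 to 100% ethanol, mix and date the lids.
2. Check the binding step against the new insert, since omitted alcohol or swapped buffers also let DNA run straight through. Confirm that any enzymes or carrier were reconstituted.
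3. Make sure you did the dry spin and used the right elution buffer. If a tenfold dilution of the mock extract comes up earlier than neat, suspect inhibition from wash carryover.

Then extract only a fresh mock and a blank. If the mock returns to about 17, process the frozen halves. If it doesn't, try another lot or a borrowed kit and contact the supplier.

If last month's figures came from whole samples, expect the halves to run about one cycle later, still clear of your blank.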